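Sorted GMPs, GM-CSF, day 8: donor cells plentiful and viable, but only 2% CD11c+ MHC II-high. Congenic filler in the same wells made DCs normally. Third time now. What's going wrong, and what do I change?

You're probably harvesting too early. In GM-CSF, GMP-derived DCs peak after the second week, apparently because they pass through several intermediate stages. Your filler contains MDPs, whose DCs peak by about day 7, and its normal output clears your medium and cytokine.

Plan a 21-day culture, changing half the medium every three to four days. More cells or GM-CSF are unlikely to speed it up. Days 16 to 21 are a reasonable harvest estimate, but find your own peak by counting donor DCs per input progenitor on days 7, 14, 17 and 21, with MDPs alongside. Collect by gentle pipetting. Late DCs should be mostly CD32b+, though Fc block can mask this.

If DCs stay scarce, stain the donor cells, including the adherent ones, for Ly6G, Ly6C, CD115, MerTK and CD86 alongside CD11c and MHC II.

- If they're still mostly neutrophils or macrophages, sort MDPs (Lin- Sca-1- c-Kit+ FLT3+ CD115+ CD16/32-low) or CDPs instead.
- If they're mostly CD11c+ MHC II-intermediate without macrophage markers, they may be immature. Try 100 ng/mL LPS overnight and look for MHC II and CD86 rising together.
- If they're still largely Ly6C-high monocytes, add 10 ng/mL IL-4 from the start to encourage monocyte-derived DCs, and recheck the timing.

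Check post-sort purity too, since a few stray MDPs could account for your 2%. If you just need DCs, use whole marrow or FLT3L cultures.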